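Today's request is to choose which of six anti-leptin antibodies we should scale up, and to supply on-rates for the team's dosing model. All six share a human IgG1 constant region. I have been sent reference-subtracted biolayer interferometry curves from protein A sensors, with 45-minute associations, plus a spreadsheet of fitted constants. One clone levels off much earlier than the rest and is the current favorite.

These curves are made by recording everything on an antibody-coated tip, then subtracting a similar tip sitting in buffer. The difference represents leptin binding only if both tips lose antibody equally. With some clones, bound antigen hastens departure from protein A, which even a perfectly stable reference misses. That produces an early, low plateau and probably an exaggerated observed rate. Our favorite might be winning because it falls off, and the dosing model would inherit the mistake.

The shared constant region does not guarantee a shared bias, so I must examine all six. For each, I will compare equal loads in maximal leptin, unrelated protein and buffer for up to two hours, alongside leptin on an unrelated antibody. A raw signal that descends faster than its reference, solely for the correct pairing, marks that clone's constants as unreliable.

Those clones get remeasured after covalent amine coupling. The others need matching shapes and constants in that format before I accept their spreadsheet values. Only then will I rank them and hand over on-rates.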